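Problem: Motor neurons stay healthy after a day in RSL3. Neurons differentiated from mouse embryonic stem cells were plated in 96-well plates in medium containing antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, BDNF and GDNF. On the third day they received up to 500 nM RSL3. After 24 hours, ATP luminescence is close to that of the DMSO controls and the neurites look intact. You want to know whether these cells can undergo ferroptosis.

Most people first order fresh RSL3 or raise the dose, trusting that antioxidant-free B27 has dealt with the medium. That leaves β-mercaptoethanol (BME) in the wells. BME is known for bypassing the cystine transporter that erastin blocks, so it seems irrelevant to a direct GPX4 inhibitor. Yet it can also protect against RSL3, hiding death that would otherwise occur at nanomolar doses.

1. Review every ingredient for thiols and other antioxidants. Prepare treatment medium and drug dilutions without BME. This is the change that matters most.
2. Divide one differentiation between media with and without BME, keeping density and other supplements equal. Rinse gently and replace the medium fully, since topping up with an equal volume leaves half the BME concentration. Verify that DMSO controls tolerate its removal.
3. Treat both sets for 24 hours with twofold RSL3 dilutions from about 2 µM to below 1 nM.
4. Give each medium its own vehicle wells and cell-free blanks. Percent viability is 100 × (treated − blank) / (vehicle − blank).
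5. Divide the EC50 with BME by the EC50 without it. If the BME wells never drop to half viability, substitute the highest dose and report a lower bound. Take future doses from the BME-free curve.
6. Confirm ferroptosis by rescue with 1 µM ferrostatin-1 and by BODIPY-C11 oxidation. Use GFP-free cells for the dye because the signals overlap.

If the neurons cannot do without BME, their survival does not establish resistance. Knock out GPX4, maintain the cells in ferrostatin-1, and withdraw it to test dependence. If erastin fails even without BME, measure Slc7a11 transcript, because motor neurons may lack its target.

Evidence for BME protection is limited, reports from different laboratories are mixed, and the mechanism is unsettled. Let your paired curves decide whether it explains your plate.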